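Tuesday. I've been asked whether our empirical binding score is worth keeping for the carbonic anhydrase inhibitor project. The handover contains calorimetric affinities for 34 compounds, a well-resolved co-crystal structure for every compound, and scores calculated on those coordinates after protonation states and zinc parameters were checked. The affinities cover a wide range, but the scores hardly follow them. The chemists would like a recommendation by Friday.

Could something upstream be making the score look bad? That happens when complexes are constructed computationally from a template. The benchmark then grades the construction software too, and minimizing or averaging may leave its errors in place. In that case I'd remake them with different software before judging.

These poses, though, were all determined crystallographically, one per compound, so I can take the comparison at face value. I'll correlate score with RT ln Kd, resample compounds for an interval, and recommend dropping the score for this project if that interval excludes useful performance.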